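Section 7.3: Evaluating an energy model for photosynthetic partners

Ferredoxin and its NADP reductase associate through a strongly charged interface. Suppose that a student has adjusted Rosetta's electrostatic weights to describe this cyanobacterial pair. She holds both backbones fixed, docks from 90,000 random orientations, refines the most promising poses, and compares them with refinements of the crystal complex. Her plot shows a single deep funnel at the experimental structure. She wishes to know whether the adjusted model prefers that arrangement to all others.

The customary test accepts such a plot as proof, but it is an unequal contest. The crystal pose begins in its funnel, while a competitor must land within about 3–4 Å interface RMSD of its own before refinement can draw it in. Deeper false funnels may remain unseen, however thoroughly the best clusters are polished.

Competitors should instead come from low-resolution, rigid-body replica exchange, in which hot replicas escape surface patches and cold ones explore them. Choose three temperatures spanning mostly bound to mostly unbound, with about 25% swap acceptance, and restrain the partners from drifting away. Run four independent simulations of five million steps, attempting swaps and saving every 1,000. Cap the contact reward at −10 in two. Discard the hottest level and interchain scores above +10, then refine everything remaining.

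Compare interface energies with 1,000 identical native refinements. A clearly deeper rival fails the model. A pass requires repeated binding and unbinding, agreement between simulations, and a clearly lowest native. Even then it is provisional, since low-resolution sampling can bypass all-atom minima.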